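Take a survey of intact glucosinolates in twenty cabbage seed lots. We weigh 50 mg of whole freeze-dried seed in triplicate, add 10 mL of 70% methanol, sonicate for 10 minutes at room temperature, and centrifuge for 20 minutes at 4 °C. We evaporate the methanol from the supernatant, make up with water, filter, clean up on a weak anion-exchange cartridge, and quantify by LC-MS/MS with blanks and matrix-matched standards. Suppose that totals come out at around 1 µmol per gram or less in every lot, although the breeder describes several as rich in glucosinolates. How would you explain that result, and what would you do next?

We would expect cabbage seed to contain roughly tens of micromoles of glucosinolates per gram or more, so uniformly tiny totals point to a shared preparation step. Matrix-matched standards make ion suppression an unlikely explanation. Could ten minutes of sonication be too short? For a fine powder it would probably release most of the content, but we never ground these seeds. Their glucosinolates lie inside embryo cells, behind an intact coat that brief sonication will scarcely disrupt. Sonicating somewhat longer would do little to remove that barrier.

The totals therefore most likely represent leakage from surfaces and damaged seeds, and we cannot use them even to rank the lots. We will mill the seed dry and cold, then extract the powder in 70% methanol at about 75 °C to inactivate the myrosinase released by crushing. We will first compare whole and milled seed from one rich lot under identical conditions, re-extracting the pellets to check completeness. If milling gives the large increase we expect, we will repeat all twenty lots from powder.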